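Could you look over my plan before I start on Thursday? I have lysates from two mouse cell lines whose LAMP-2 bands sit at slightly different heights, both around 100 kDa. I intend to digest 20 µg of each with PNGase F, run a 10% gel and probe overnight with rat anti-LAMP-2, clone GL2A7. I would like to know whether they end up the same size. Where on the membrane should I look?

Look around 40-50 kDa, but get another antibody first. GL2A7 is likely to stop detecting LAMP-2 once PNGase F has acted, and two blank lanes cannot be compared. Choose a reagent validated on the digested mouse protein, trying a cytoplasmic tail antibody that matches your isoform. Run each digest beside an identically handled sample without enzyme, and verify digestion by probing LAMP-1 with C54H11. Labs have had differing outcomes with GL2A7, so check it on a duplicate blot. Judge whether the sizes match from the new antibody's bands.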